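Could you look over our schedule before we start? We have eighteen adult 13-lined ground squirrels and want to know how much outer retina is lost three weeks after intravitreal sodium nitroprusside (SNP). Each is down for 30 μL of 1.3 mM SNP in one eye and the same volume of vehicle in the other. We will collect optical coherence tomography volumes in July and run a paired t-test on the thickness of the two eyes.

Change the allocation first. Randomize, say, six squirrels to vehicle in both eyes, balanced by age, and keep twelve on SNP because some may not respond. A damaging dose can injure the opposite retina as well, and your paired test would detect only the asymmetry. True losses of 40% and 20% would appear as 25% thinning.

Scan all eyes before injection and on days 1, 3, 7, 14, and 21. Judge thinning from day 14, once early distortion has settled. Lesions are patchy, so measure several registered sites and have a masked grader record outer band integrity and lesion extent.

Each eye's loss is 1 − follow-up thickness/baseline thickness. Your answer is the mean loss in SNP eyes minus the mean loss in the control squirrels, counting each animal once.

Then compare the treated animals' vehicle eyes with those same controls, and state how many have lesions. Evidence for this injury is sparse and its average size is unknown, so no correction factor can replace those measurements.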